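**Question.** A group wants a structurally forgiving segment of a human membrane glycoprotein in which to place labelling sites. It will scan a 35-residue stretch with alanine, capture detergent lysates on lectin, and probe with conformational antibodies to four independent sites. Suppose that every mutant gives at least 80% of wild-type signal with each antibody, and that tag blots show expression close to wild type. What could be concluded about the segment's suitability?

**Model answer.** Overexpression might seem to be compensating for poor folding, but the blots show comparable amounts of protein.

The weakness is that the molecule is examined in one setting and will be used in another. Isolating it may change which surfaces are accessible, or which molecules are counted, so the result need not describe the starting population.

Here the antibodies see only what survives solubilization and binds lectin. In some regions, this format passes many mutants that look globally misfolded in cells. The evidence is narrow and the mechanism unknown, but the group risks building its labelling sites into a delicate segment.

It may conclude only that the mutants retained antibody binding after solubilization and lectin capture. Fold tolerance remains open until tested on membrane-associated protein. The group should stain all the mutants in fixed, permeabilized cells, with antibodies titrated into the linear range, and flag any for which all four fall below 50% of wild type. Reproducible disagreements should be checked against surface delivery, and labelling sites tried first at positions that retain binding in both formats.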